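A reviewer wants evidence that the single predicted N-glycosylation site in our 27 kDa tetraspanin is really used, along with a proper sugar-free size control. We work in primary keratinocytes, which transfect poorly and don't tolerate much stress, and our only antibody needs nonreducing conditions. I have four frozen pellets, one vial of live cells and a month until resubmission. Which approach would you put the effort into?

I'd use PNGase F on the frozen pellets, omitting DTT to preserve your epitope. Lyse one in 1% NP-40 with protease inhibitors, heat 20 to 30 µg in 0.5% SDS at 70 °C for 10 minutes, then dilute twofold into reaction buffer with 1% NP-40 final. Digest with 1 to 2 µL of enzyme overnight at 37 °C and blot nonreduced beside a mock digest. Avoid the kit's denaturing buffer, which usually contains reductant.

A sharper, faster band demonstrates occupancy of your single site and supplies the size control. Repeat on two more pellets, keeping one spare.

If the reviewer insists on genetic evidence, compare wild type with an asparagine-to-glutamine mutant, both tagged, in HEK293T cells. Ordering constructs now keeps that option open. I'd skip tunicamycin, which would stress your only live cells.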